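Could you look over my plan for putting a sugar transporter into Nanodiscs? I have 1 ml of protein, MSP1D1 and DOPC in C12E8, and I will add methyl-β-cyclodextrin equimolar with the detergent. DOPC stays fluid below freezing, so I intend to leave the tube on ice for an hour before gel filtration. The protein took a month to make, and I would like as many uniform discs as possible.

Replace the hour on ice with a short warm step. With cyclodextrin, fluid lipid is not enough: cold DOPC forms fewer, more varied discs, probably because lipid exchange lags behind detergent capture.

Prewarm the mixture for 5 minutes at 30 °C, add the cyclodextrin all at once, mix immediately and hold at 30 °C for 15 minutes. Only then chill it for centrifugation and gel filtration.

The cold penalty is known from empty discs, and its size with protein present is uncertain. Try an aliquot first, checking peak sharpness and retained activity.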